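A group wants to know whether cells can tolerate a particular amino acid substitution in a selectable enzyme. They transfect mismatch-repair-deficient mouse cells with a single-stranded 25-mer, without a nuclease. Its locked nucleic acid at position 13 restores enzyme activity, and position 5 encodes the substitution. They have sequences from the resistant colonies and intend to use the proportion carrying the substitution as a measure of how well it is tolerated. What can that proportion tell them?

Each colony descends from a cell in which an oligo annealed during replication and its central base entered the genome. Before incorporation, an endonuclease apparently clips the 5′ arm. Any cut between positions 5 and 13 removes the substitution but can still yield resistance.

Let r be the probability of retaining the substitution, and w the relative chance that its carriers form colonies. The observed proportion is

f = rw / (rw + 1 − r).

With an ordinary backbone, r is roughly 0.1. Even a harmless substitution, with w = 1, therefore looks poorly tolerated.

To raise r, block cuts that separate the changes. Terminal protection lies outside that interval and achieves nothing. A block at positions 8 to 11 leaves three bonds exposed beside the substitution, giving r near one half. So place three phosphorothioates immediately 3′ of it, at 5–6, 6–7 and 7–8, where r can approach 0.9.

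These values rest on one locus. Estimate r using a silent change at the same position with identical protection, assuming both changes are retained alike, then calculate

w = f(1 − r) / [r(1 − f)].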